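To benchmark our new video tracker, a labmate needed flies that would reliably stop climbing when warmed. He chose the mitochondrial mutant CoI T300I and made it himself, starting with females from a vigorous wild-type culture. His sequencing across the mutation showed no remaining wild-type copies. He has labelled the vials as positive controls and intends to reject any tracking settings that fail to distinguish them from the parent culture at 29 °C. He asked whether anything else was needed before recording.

These flies may climb perfectly well, in which case he would reject settings that work. The T300I defect depends on a second mitochondrial gene. With leucine at CoIII residue 109, warmed adults die within five days. With proline, which most stocks have, climbing and lifespan are essentially normal. His donor's vigour says nothing about this, because either residue is harmless alone.

He should first sequence the mitochondrial coding region of his line and compare it with that of the original mutant or its parent. If he finds proline, he should relabel the vials as a suppressed comparison and start again from the closest matching donor with homoplasmic leucine. Germline driver cultures are worth testing, since the original came from one. Crossing his present females to leucine males cannot help, because mitochondrial DNA comes from the mother.

During the rebuild, he should use donor-line females and introduce transgenes through males. He should then confirm homoplasmy at both sites and backcross mutant and donor to a common nuclear background. Only after a small pilot shows the defect should the flies serve as a benchmark.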